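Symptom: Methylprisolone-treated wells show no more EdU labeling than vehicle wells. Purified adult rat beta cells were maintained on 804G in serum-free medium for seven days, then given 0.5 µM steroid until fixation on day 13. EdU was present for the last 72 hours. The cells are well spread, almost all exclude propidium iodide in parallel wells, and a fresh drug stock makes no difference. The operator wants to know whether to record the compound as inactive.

Repeat with fresh cells and give the first dose on day 1. Glucocorticoid responsiveness can disappear by day 6 without loss of viability, and extra replicates or longer labeling will not restore it. Record the day 7 start as inconclusive.

To keep the day 13 endpoint, renew steroid every three days throughout, since early treatment continues recruiting cells. The window rests on limited evidence, so also compare treatment on days 1–7 and 7–13 in the same preparation, each with a final 72-hour pulse and age-matched vehicle. If both fail, check dose, glucose and EdU detection.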